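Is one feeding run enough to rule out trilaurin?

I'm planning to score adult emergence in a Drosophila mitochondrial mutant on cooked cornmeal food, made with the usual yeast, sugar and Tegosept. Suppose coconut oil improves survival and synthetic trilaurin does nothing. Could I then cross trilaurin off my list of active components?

Trusting the oil control is normal practice, but it can miss interference from the food. In Pex19 nulls on apple juice agar, Tegosept hides trilaurin's benefit while coconut oil still works. Your mutant and food differ, so treat that as grounds to check.

Run plain, trilaurin and oil diets with and without Tegosept in one batch, including healthy flies throughout. Rescue over the matching plain diet only without Tegosept indicates masking. Persistent failure calls for examining purity, dose and uptake. Keep trilaurin on your list until you've made that comparison.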